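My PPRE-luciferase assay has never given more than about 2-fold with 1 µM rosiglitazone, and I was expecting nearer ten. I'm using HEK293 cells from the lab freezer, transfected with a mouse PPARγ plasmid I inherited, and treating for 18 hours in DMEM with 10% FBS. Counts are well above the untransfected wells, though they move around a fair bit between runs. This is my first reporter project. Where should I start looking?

Start with the inherited plasmid, because 2-fold could come from endogenous receptor alone. One plate will separate most of the likely causes: compare empty vector, PPARγ, and PPARγ plus RXRα, each with DMSO or rosiglitazone, in both normal and charcoal-stripped serum. Your dose and timing are reasonable.

1. If PPARγ looks like empty vector, suspect the construct. Get the whole plasmid sequenced, since mutants and mislabelled tubes do get passed down, and check expression by western.
2. If PPARγ raises the DMSO signal but the drug adds little, your baseline is too high. Serum lipids and excess receptor both contribute, so treat in stripped serum and titrate the receptor down.
3. If RXRα widens the response, keep it in, as PPARγ needs this partner to bind the PPRE.
4. If nothing helps and the receptor checks out, make fresh rosiglitazone and confirm that the reporter has three PPRE copies, since single elements often respond weakly.

For a 96-well plate, try 50 ng reporter, 10 ng of each receptor and 2 to 5 ng TK-Renilla per well, topped up to 100 ng with empty vector. Raw counts normally vary between transfections, so use master mixes and triplicates, divide firefly by Renilla, and compare fold induction within each plate.

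A reproducible fivefold is perfectly usable. If you only need to measure ligand activity, Gal4-PPARγ LBD with a UAS reporter usually gives a wider window.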